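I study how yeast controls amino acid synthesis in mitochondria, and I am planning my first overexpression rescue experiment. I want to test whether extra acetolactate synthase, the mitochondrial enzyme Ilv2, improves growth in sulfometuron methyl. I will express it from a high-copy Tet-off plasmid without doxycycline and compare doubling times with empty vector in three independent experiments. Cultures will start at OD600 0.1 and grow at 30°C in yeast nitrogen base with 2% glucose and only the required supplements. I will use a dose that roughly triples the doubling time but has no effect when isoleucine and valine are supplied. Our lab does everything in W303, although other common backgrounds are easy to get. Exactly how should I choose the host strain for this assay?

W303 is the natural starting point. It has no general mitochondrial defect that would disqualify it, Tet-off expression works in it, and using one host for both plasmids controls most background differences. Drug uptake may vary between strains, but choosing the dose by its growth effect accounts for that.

The deciding question is whether Ilv2 activity is what limits growth in this host at the chosen dose. Sulfometuron methyl inhibits acetolactate synthase, and the slowdown disappears when isoleucine and valine are supplied. The cells are therefore short of this pathway's products, with no sign of another injury holding them back. At a given fractional inhibition, more enzyme leaves more residual activity, which should speed growth.

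The usual markers do not alter that logic. W303 makes its own isoleucine and valine. Its leu2 block lies on the branch leading away from valine, and both transformants receive the same leucine supplement, which cannot replace either missing amino acid.

The host should therefore be the lab's ordinary W303, with the Ilv2 plasmid and empty vector introduced into the same stock under a compatible marker such as URA3. Growing both without drug as well will show any burden of overexpression. Confidence is high that extra Ilv2 will shorten doubling time in the drug, although it may not restore the untreated rate.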